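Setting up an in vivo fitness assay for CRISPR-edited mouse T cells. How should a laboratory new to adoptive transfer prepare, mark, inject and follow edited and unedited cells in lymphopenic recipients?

The best starting design is a competitive transfer, with target-edited and control-edited cells mixed 1:1 in the same Rag1 knockout recipients. Use sex-matched B6 donors with different congenic markers, ideally CD45.1 and CD45.1/2, so both differ from the CD45.2 host. Give the control cells a guide against a neutral locus such as Rosa26, because electroporation and cutting both cost fitness.

Isolate T cells from spleen and lymph nodes by magnetic negative selection. Activate with anti-CD3 and anti-CD28 for about 48 hours, electroporate with Cas9 ribonucleoprotein, and expand for two or three days in IL-2. Practice first with a guide against CD90, which gives an easy flow readout, and aim for at least 80% loss. If the question concerns naive homeostasis or initial activation, edit resting cells after overnight culture in IL-7 instead. Retroviral guides in Cas9 transgenic cells are better for pooled screens.

Count both populations the same way, mix, and confirm the ratio by flow. Inject about one million viable cells in 100 to 200 µl PBS through the tail vein, warming the mice first. Retro-orbital injection under anesthesia is often easier for beginners, if the animal protocol covers it. Use five recipients per group, include a control versus control group in every experiment, and repeat with a second guide and the markers swapped. Even unedited CD45.1 CD8s can outcompete CD45.2 CD8s in these hosts while CD4s stay even, and these controls will show whether your donor pair has a similar bias.

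Bleed on days 7 and 14, then harvest spleen and nodes on day 21. Stain for viability, TCRβ, CD4, CD8, CD45.1, CD45.2, CD44 and CD62L, and add counting beads. To measure division, label with CellTrace Violet and harvest an extra group at days 5 to 7. Weigh recipients weekly, since CD4 cells can cause colitis. The main readout is each mouse's edited to control ratio divided by the input ratio, analyzed on a log scale against the control versus control group, separately for CD4s and CD8s.

Freeze a cell pellet on injection day and compare its editing frequency with that of sorted, recovered cells. Unedited escapers can outgrow true knockouts and hide a defect that falling frameshift frequencies will reveal.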